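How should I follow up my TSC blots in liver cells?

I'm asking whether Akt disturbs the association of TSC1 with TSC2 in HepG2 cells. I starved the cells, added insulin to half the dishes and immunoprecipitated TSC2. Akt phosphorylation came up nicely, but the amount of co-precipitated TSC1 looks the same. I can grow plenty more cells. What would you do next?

Best answer: Your TSC1 band is the sum of contributions from all the TSC2 complexes you captured, and probably under 1% of them have Akt attached. The band falls by about f × d, the Akt-bound fraction multiplied by the proportion of those that lose TSC1. Losing half from that pool would change your blot by 0.5% at most.

The essential fix is to immunoprecipitate Akt and read the TSC1/TSC2 ratio there.

1. Choose a pan-Akt antibody, so that you capture the kinase from starved and stimulated cells alike.
2. Run a pilot, expecting to need milligrams of lysate. Estimate f as the fraction of input TSC2 recovered divided by the fraction of Akt recovered. Washing losses make this an underestimate.
3. Check that binding survives lysis. Start with 24 hours of starvation, 15 minutes of 1 μM insulin, and buffer containing 1% Triton X-100, 1% deoxycholate and phosphatase inhibitors. Test any other detergent first.
4. Blot for Akt, TSC2 and TSC1, exposing faint eluates separately from inputs. Confirm that inputs are steady and that bands exceed an IgG control. TSC2 knockout should remove TSC1 from the eluate if it binds Akt indirectly.
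5. Compare conditions. Lower TSC1/TSC2 with constant TSC2/Akt indicates changed composition. If the two subunits decline together, Akt is binding less complex.
6. Repeat your TSC2 pulldown alongside to see whether the change is restricted to the bound pool. Add an Akt inhibitor to test causation, and run any activity assays on the Akt pulldown too.

This won't work if binding is too fleeting to recover. TSC2 also remains the better bait for questions about the bulk complex, or if altered complexes build up after release.

The evidence for this approach is mostly semiquantitative blotting from one laboratory, so replicate it in your own cells. A reduced ratio might also reflect Akt favoring TSC1-free TSC2, and it won't tell you how much this pool drives downstream signaling.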